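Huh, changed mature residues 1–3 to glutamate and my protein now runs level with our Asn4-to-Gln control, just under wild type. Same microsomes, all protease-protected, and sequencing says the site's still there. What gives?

Your protein is getting into the microsomes, but Asn4 is most likely no longer being glycosylated. An intact sequon isn't always used, and running level with the Gln control suggests that the signal peptide is still being removed. There are three plausible reasons, likeliest first.

1. The neighbouring glutamates prevent glycosylation despite normal cleavage, possibly by making the site a poor oligosaccharyltransferase substrate. Separating the charges from the site should help.

2. Signal cleavage has slowed, keeping Asn4 too near the membrane during its chance to be modified. A short time course would show lingering precursor, and moving the site downstream should help here too.

3. Cleavage has shifted and removed the site. SignalP gives a quick hint, though proof needs N-terminal analysis. Restoring the first one or two native residues ahead of the glutamates is the fix.

Run wild type, mutant and the Gln control on a long gel, with and without Endo H. If only wild type shifts, the glycan is missing. Do this before recloning, because some acidic mutants keep their glycan and charge changes can alter mobility on their own.

For the next construct, keep the glutamates and add a neutral spacer that puts the asparagine 15 to 20 residues past the cleavage site, with threonine in the sequon's third position. Give wild type the same spacer. If you only need an import readout, use your protease protection or a C-terminal glycosylation tag. For binding or secretion, check that the Gln control behaves like wild type, then compare it with a glutamate plus Gln double mutant to separate charge from glycan loss.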